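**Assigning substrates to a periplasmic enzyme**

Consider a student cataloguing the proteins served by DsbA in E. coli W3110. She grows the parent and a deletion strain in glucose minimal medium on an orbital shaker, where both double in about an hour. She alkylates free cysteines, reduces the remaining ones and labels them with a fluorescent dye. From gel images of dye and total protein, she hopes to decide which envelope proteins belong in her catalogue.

This design will reveal some substrates but understate or miss others. In aerated cells, certain proteins acquire disulfides without DsbA, probably by air oxidation. The reaction need only outpace growth to make the mutant resemble its parent, however carefully aeration is matched.

The remedy is to restrict oxygen during growth. Both strains are inoculated sparsely into 15 mL screw-cap tubes, which are filled completely and sealed, while a second pair is shaken. Spare tubes provide density readings. At OD600 0.4, or before an earlier plateau, 1.8 mL from each freshly opened tube goes into 200 µL of ice-cold 100% (w/v) TCA.

After labeling, both signals are normalized to abundant cytoplasmic proteins. A protein becomes a candidate when its dye-to-protein ratio is reproducibly at least 1.5-fold higher in the parent within one oxygen condition.

Support for the effect comes from one strain background, so the student should confirm that sealing deepens the loss of label from mutant OmpA. Candidates found only under oxygen limitation may still oxidize adequately without DsbA in air.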